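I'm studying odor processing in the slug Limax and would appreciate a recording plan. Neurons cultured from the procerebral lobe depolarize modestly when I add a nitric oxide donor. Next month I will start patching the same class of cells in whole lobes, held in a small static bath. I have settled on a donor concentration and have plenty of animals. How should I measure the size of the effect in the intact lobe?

Plan on three groups: cultured cells, lobes incubated in vehicle, and lobes whose nitric oxide (NO) production has been blocked. The last group is what will make a weak response interpretable.

The procerebrum is rich in NO synthase, and its product spreads to cells regardless of wiring. Your cultured neurons have largely lost that exposure. Within the lobe they may already be responding as fully as they can, so simply adding donor could give a flat trace that you might mistake for insensitivity or network inhibition.

1. Confirm that your recording region lies near NO-producing cells or fibers.

2. Incubate the blocked group in 1 mM L-NAME with 100 µM 7-nitroindazole, initially for one to two hours. Match the solvent and timing in control lobes. Try longer incubations until the donor response improves no further.

3. Deliver your established concentration to all three groups. The donor releases NO even with the enzyme blocked.

4. Take the voltage between spikes just before delivery, then at 30 seconds and 3 minutes. Because the lobe oscillates, sample a consistent phase. Each response is the later voltage minus the initial one.

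5. Test blocked lobes against vehicle lobes. A response that climbs toward the culture value suggests that native NO was masking the donor's effect.

6. Seek a second line of support. Both synthase inhibition and an NO scavenger should lower the starting potential if NO was steadily depolarizing the cells.

7. If the response remains weak, look into residual synthesis, poor drug entry, counteracting synapses and properties acquired in culture.

Please do not count on low calcium or cadmium to isolate a direct effect. Either can cut NO production and shut down calcium-activated potassium channels through which NO can work.

Evidence for this masking is indirect and comes from a single snail cell type. Intermittent release might leave your cells fully responsive, so report both lobe groups whichever way the comparison falls.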